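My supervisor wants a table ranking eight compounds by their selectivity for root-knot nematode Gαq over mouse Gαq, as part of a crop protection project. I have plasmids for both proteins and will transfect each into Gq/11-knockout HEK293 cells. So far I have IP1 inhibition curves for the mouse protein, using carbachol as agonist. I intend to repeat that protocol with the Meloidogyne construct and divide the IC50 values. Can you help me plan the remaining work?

Your ratios depend on first having a nematode response to inhibit, and the mouse protocol may give none. Cotransfect the chaperone RIC-8A and M3 receptor together at the outset, because each can be useless alone while the pair restores signaling.

Use 3 µg Gαq, 2 µg RIC-8A, 0.6 µg M3 and 2.4 µg empty vector per 10 cm dish. This does not work out the same way in every lab, so pilot it beside each single addition and Gαq alone, all with corresponding Gαq-free controls. Titrate carbachol to 100 µM and subtract basal IP1. Proceed only when the response grows with dose and beats its control over three independent transfections.

Next, select the agonist concentration from that curve, since the highest may not be best. Rerun mouse Gαq with the same additions to make the comparison fairer. Fit inhibition curves, then divide the mouse IC50 by the nematode IC50 for each compound. Confirm inhibition with calcium measurements, but keep those potencies in their own column, because the two readouts can give quite different values.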